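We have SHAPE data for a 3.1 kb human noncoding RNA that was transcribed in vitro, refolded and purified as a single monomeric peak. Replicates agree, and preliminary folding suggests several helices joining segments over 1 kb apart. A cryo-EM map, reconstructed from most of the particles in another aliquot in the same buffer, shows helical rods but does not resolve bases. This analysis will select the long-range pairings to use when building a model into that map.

A hasty model could misassign the rods by using a folding distance limit that replaces distant partners with local hairpins. We will therefore fold the entire sequence with SHAPE restraints and no maximum pairing distance, using m = 2.6 and b = −0.8 kcal/mol.

Such restraints can conceal functional pairings that are transient or protein-dependent, and a search for those would also draw on an unrestrained fold. Here, the map and reactivities both describe the dominant conformation of one preparation in one buffer. The SHAPE-directed model is the appropriate source, and no places will be reserved for helices predicted only without it.

We will rank long-range helices by pairing probability, favor those with two unreactive strands, and fit the strongest first. Each placement must agree with the length of its rod and connect plausibly to neighboring helices. Candidates with consistently high reactivity along a strand will be set aside. Unexplained density will be examined for pseudoknots, which standard folding omits, and left unassigned if ambiguous.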